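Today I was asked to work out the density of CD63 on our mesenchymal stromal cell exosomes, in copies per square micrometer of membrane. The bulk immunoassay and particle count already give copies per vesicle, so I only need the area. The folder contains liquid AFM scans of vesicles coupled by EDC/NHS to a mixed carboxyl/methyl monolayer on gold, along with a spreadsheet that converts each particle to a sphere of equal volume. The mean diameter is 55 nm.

First I must reimage this stock on mica coated with poly-L-lysine and then glutaraldehyde, which tends to retain more vesicles and keep them taller. The gold chemistry can roughly halve apparent diameters, possibly by bursting vesicles or catching mainly small ones. Converting to spheres restores neither lost volume nor missing particles, and half the diameter would inflate my CD63 density fourfold. Evidence on these surfaces is limited, so I will compare both size distributions with electron microscopy of the stock and calculate area from whichever agrees better.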